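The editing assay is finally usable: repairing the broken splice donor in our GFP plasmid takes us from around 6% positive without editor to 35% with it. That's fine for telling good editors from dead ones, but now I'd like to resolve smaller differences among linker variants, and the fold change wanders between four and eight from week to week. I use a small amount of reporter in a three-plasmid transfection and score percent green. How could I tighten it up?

The wobble is probably mostly in your background: 35% over 4.5% is about eightfold, while 35% over 8.5% is about fourfold. Instead, subtract background and normalize to a reference editor on every plate.

Add a transfection marker, ideally mCherry on the reporter plasmid. Gate on a fixed, moderate mCherry window and score mean GFP relative to mCherry, which captures differences that percent green misses.

Use one reporter and guide master mix, prep the editors in parallel, and run triplicates on three separate days at fixed cell density and harvest time. Titrate the editor to about half its maximal signal, since saturation hides linker differences.

If your donor has just one GT change and consensus flanks, it may still splice. Try AC, which one edit turns into usable GC or AT, testing cloned off and on versions without editor first.

If variants still overlap, integrate the reporter at single copy, which removes copy number variation and should lower background.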